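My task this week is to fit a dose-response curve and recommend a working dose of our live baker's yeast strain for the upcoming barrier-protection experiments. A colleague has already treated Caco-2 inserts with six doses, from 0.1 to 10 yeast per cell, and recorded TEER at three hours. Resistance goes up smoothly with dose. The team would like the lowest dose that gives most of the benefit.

Before fitting anything, I have to ask whether this curve measures benefit. During the first six hours or so, more yeast can simply mean more resistance, possibly from cells accumulating on top, even over weakening junctions.

I'll rerun the doses with apical Lucifer Yellow at 1 mg/mL, measuring basal fluorescence initially and then hourly for seven hours or more. I'll fit each dose's fluorescence gain as a percentage of the untreated gain, and recommend one only if it falls reliably below 100. TEER will serve just to qualify inserts before dosing.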